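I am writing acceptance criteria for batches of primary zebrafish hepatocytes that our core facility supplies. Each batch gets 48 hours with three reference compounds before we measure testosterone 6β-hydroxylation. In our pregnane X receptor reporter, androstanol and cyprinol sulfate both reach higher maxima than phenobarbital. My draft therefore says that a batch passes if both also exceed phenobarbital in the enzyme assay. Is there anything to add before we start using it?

That rule could reject good cells. Agreement with the reporter is reasonable to expect for effective concentrations, but the order of maxima can reverse. Healthy zebrafish hepatocytes may reach only about half as much activity with androstanol as with millimolar phenobarbital, and remain near baseline with cyprinol sulfate. Metabolism of the steroid and bile salt is one untested explanation. The lack of a constitutive androstane receptor in fish does not prevent the phenobarbital response.

Build the criteria from the hepatocytes themselves. Take several batches with good viability and run vehicle controls plus dose series covering the reporter's active ranges. Androstanol should span 20 μM, and phenobarbital should reach 3 mM, with viability rechecked at the top. Fit Hill curves, then set separate limits for half-maximal concentration and maximal activity. Use phenobarbital as the main reference if it proves repeatable.

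Drop cyprinol sulfate as a pass requirement. You can investigate a weak response by assaying what remains in spent medium. Existing evidence is too sparse to supply numerical cutoffs, so derive those from your own batches.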